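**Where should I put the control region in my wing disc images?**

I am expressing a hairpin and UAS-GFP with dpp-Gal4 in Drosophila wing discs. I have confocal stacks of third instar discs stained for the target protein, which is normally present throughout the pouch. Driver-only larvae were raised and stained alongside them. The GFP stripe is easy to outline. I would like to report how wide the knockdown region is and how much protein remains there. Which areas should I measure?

**Best answer**

The usual first move is to outline the GFP and divide the staining inside by the staining next door. However, Gal4 activity too weak to show GFP can still supply enough hairpin to silence a gene, and cells that expressed Gal4 earlier may remain depleted. If your neighboring region has lost protein, you will underestimate both the width and the strength of the knockdown.

The ovary driver c587 illustrates this. Its GFP marks escort and early follicle cells, but its RNAi also reaches cap cells, even in flies reared at 18°C and moved to 29°C as adults. That does not tell you where your boundary lies, so map it:

1. Use knockdown and driver-only discs matched for age, temperature and imaging settings.
2. Place regions across the whole pouch using landmarks independent of Gal4, including areas without GFP.
3. At each position, calculate fraction remaining = (knockdown intensity − background) / (control intensity − background).
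4. Confirm the profile with an independent hairpin.

Report the width from that protein profile, and show the GFP stripe separately.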